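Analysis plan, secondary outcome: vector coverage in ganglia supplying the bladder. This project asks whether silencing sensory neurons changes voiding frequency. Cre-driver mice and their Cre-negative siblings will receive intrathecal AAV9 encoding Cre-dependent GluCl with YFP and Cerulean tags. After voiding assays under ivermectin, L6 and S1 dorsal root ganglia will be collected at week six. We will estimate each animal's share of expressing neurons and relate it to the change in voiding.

Coverage is conventionally scored by tag immunofluorescence, but this channel may be too sparse for dependable calls, probably understating coverage and weakening its association with voiding. Our primary measure will therefore be RNAscope for tag mRNA.

Coverage will be the proportion of neurons brighter than the negative-control-probe mean plus two standard deviations, under matched processing and imaging. Virus-injected Cre-negative siblings, scored likewise, will quantify leak. Results will describe transcripts of either subunit.

Because evidence against immunofluorescence is only qualitative, we will pilot both assays on consecutive sections.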